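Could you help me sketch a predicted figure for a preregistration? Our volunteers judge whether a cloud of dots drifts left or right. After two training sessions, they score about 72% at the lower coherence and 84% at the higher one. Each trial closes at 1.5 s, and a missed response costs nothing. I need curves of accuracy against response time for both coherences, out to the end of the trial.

Simply truncating a fixed-bound diffusion model with drift variability leaves accuracy flattening above chance, which can put the endpoint about 20 percentage points too high. Even without penalties, practised people appear to demand less evidence as time runs out, so their last answers are nearly guesses.

Draw both curves peaking early, then declining gradually to roughly 50% at 1.5 s, with the easier one falling further. Predict very few omissions.

Findings differ between labs, so check your training data. Count the misses, fit the single-trial decline, and evaluate it at 1.5 s.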